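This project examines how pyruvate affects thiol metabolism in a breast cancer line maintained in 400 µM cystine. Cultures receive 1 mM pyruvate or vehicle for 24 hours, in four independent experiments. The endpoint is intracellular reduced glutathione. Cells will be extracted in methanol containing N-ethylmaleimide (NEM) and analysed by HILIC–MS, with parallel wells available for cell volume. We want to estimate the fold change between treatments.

**Choice of assay.** NEM misleads when free cysteine is compared across conditions that differ in pyruvate. Cysteine's neighbouring amine and thiol close into a reversible thiazolidine with the carbonyl, and capping draws the bound cysteine back out. Our endpoint is glutathione, whose cysteine nitrogen is held in a peptide bond and cannot form that adduct. Standard NEM extraction is therefore appropriate, and no surrogate is needed. Capping also protects glutathione from oxidation during handling.

**Procedure.**

1. Harvest both treatments together, alternating between them, and measure total cell volume in the parallel wells.
2. Place plates on ice and wash twice with ice-cold saline to remove medium.
3. Immediately scrape each well into 500 µL of 80% methanol with 0.5 mM NEM and 2 mM ammonium formate at pH 7. Include an equal amount of labelled glutathione–NEM in every sample.
4. Clear the extracts at 17,000 × g for five minutes at 4°C, and vacuum-dry 350 µL.
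5. Dissolve all residues in the same volume of 80% methanol, vortex, centrifuge and transfer to vials.
6. Inject in random order, with blanks and a pooled quality control sample at regular intervals. Identify glutathione–NEM by mass, retention and fragmentation against the standard.

**Quality checks.** We will confirm that uncapped glutathione is negligible and that a dilution series gives a linear response. If the derivative resolves into two diastereomer peaks, we will sum them for both sample and standard.

**Calculation.** Each glutathione–NEM area will be divided by the labelled area and then by cell volume. Replicate wells will be averaged within each experiment. We will take the log of each pyruvate-to-vehicle ratio, calculate the mean and its 95% t interval, and back-transform them.

**Interpretation.** The result will be read directly as the change in reduced glutathione. A narrow interval around one will indicate that pyruvate has little effect on it.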